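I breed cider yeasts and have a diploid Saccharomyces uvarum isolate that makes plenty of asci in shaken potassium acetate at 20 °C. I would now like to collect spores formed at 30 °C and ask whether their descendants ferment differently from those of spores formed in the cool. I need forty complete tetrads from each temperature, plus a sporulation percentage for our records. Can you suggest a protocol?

Use acetate agar for the warm sporulation, with a liquid culture alongside on the first attempt. For a cold-tolerant species like S. uvarum, 30 °C is close to the ceiling, and there the culture method can decide whether most cells sporulate or only a handful. Success in flasks at 20 °C does not predict success at 30 °C. The evidence within this species is narrow, which is why your isolate deserves the pilot.

Pour plates containing 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. Pick three or more separate colonies and grow each overnight in 5 mL YPD at 25 °C. No acetate pregrowth is needed. Collect the cells with a gentle two-minute spin, suspend them in 450 µL sterile water and spread 150 µL on each plate. Hold the plates at 20 °C or 30 °C for ten days, and do not shorten this without following sporulation over time.

To harvest, bend a pipette tip and sweep a quarter of the lawn into 1 mL water. Within three days, make two counts of at least 200 undigested cells. Your percentage is 100 × asci / (asci + unsporulated cells). That figure includes asci with one or two spores, so keep a separate tally of those with four. Forty divided by their fraction of all cells gives the number of cells to search, which would be 200 if one in five were a tetrad.

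Dissect roughly 24 tetrads from each temperature to estimate viability in complete asci, then continue until you have the families you need.

Choose the method by tetrad yield at 30 °C and use it for both groups, or fermentation differences could reflect the culture method. Consider less heat only if plates also fail. Do not expect them to carry this species to 37 °C, or to help near 10 °C, where liquid can do better.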